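A blank with activity of its own takes part of the real effect with it when subtracted. I've been reading about bacteria engineered to catch non-infectious virus particles by their envelope protein. Particles lacking that protein seem the ideal blank, yet they can stick to ordinary bacteria more than complete ones do, probably through sugar-binding proteins. Subtracting them understates capture. Leaving out the interesting ingredient doesn't make a control inactive.

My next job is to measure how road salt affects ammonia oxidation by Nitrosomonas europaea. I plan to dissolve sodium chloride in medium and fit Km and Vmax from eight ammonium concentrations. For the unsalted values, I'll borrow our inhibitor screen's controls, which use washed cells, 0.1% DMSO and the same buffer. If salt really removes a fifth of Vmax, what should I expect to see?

Those borrowed controls are my stripped particles: they lack the test substance but aren't untouched. If the solvent slows them, I'll see less than the true loss, and perhaps clear salt of blame or even record stimulation.

The analogy can't give me the size. It is a particular fact about ammonia oxidizers that 0.1% DMSO can reduce apparent Km and Vmax together by roughly 10% to a third while growth stays normal. Nitrosospira multiformis seems more sensitive than my species. Results differ between labs, so I need my own check.

The particle background can be lowered with a competing sugar, but with no known mechanism, my remedy is to omit the solvent. I'll divide four independent washed cultures among plain medium, DMSO and salt, take every curve to saturation, and use plain medium as the reference.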